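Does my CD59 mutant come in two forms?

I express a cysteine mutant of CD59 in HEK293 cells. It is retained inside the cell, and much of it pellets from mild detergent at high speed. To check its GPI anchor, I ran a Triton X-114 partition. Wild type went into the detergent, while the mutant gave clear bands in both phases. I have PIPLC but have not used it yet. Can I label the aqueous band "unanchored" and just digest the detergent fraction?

Hold off on that label. Aggregated protein can remain aqueous with its anchor attached, probably because the lipid is buried. Digesting only your detergent fraction would leave that pool untested, so denature before you separate anything.

Mix 120 µL of lysate in 2% Triton X-114/PBS with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114/PBS. Warm to 37°C for 10 minutes and spin unchilled at 21,000 × g for 10 minutes.

Don't add enzyme yet, because the remaining 0.5 M guanidine can block PIPLC. Remove the upper phase thoroughly, add 550 µL of the 0.1% buffer to the roughly 50 µL left, and chill until clear. Now incubate duplicate preparations with and without 8 U PIPLC for 2.5 hours at room temperature, separate again, and blot.

Enzyme-dependent loss from the detergent indicates an anchor. These conditions have had little testing, so reprobe for endogenous CD55 and add a wash if it fails to move.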